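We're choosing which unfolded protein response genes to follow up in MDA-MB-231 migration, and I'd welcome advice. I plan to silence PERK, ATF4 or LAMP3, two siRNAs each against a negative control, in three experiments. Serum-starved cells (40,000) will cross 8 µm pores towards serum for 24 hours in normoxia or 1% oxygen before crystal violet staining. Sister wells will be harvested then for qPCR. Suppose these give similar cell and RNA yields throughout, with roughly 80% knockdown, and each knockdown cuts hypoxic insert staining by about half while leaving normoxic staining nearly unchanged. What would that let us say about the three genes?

The stained transwell assay was developed for motile cells that remain viable and adherent throughout the incubation. It treats stain beneath the membrane as a measure of crossing, which assumes comparable numbers of living cells in each condition. MDA-MB-231 cells readily cross 8 µm pores and stay attached, but silencing a stress response under hypoxia could undermine that assumption.

PERK and ATF4 do support survival at low oxygen, so selective death or slower proliferation could mimic a migration defect. To explain a halving of the stain, however, the knockdowns would need to leave roughly half as many cells, specifically in hypoxia. The sister wells show similar cell and RNA yields at the same endpoint, which argues directly against a loss of that size. Cells on an insert may see somewhat different serum levels, but 1% oxygen for 24 hours is a moderate stress for this line, and extensive death confined to the inserts is unlikely.

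The method also assumes that the siRNAs act through their intended targets. Agreement between two sequences per gene, roughly 80% knockdown and nearly unchanged normoxic staining makes off-target effects or a general loss of motility poor explanations.

The results would therefore support the conclusion that PERK, ATF4 and LAMP3 each contribute to MDA-MB-231 migration towards serum under hypoxia, with little requirement in normoxia at this depth of knockdown. All three merit follow-up, and their similar effects give no basis for ranking them. The pattern fits a PERK–ATF4–LAMP3 pathway but does not establish that order, or show that hypoxia increases migration, which depends on comparing the two negative controls. The next steps would be to measure LAMP3 in the existing PERK and ATF4 knockdown RNA, then test whether restoring LAMP3 rescues hypoxic migration.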